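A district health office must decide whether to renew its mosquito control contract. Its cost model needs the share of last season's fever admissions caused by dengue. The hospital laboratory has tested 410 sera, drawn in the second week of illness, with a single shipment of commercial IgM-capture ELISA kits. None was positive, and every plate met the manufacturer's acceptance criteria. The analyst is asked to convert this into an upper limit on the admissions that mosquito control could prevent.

The calculation must wait for evidence that these plates could detect dengue IgM. Ignoring false positives, apparent prevalence = true prevalence × sensitivity. If sensitivity has collapsed, every district yields zero, and a confidence limit around that zero says nothing about disease.

The acceptance criteria may not supply this evidence. Some kits make their positive and cutoff controls from biotinylated IgM, which binds the plate and the streptavidin-enzyme directly. Patient IgM also needs antigen and detection antibody to produce color. Either reagent can therefore fail while the controls pass.

The analyst should ask whether an independently confirmed dengue IgM serum read positive in each run. Where nothing demonstrated the complete reaction, the negatives are unverified. Have those specimens retested beside a confirmed weak positive and a negative serum, and reject any run that misses the positive. If the shipment cannot detect known positives, use another validated assay or a reference laboratory.

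Only verified results should enter the cost model. Otherwise, a faulty reagent could end a program the district needs.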